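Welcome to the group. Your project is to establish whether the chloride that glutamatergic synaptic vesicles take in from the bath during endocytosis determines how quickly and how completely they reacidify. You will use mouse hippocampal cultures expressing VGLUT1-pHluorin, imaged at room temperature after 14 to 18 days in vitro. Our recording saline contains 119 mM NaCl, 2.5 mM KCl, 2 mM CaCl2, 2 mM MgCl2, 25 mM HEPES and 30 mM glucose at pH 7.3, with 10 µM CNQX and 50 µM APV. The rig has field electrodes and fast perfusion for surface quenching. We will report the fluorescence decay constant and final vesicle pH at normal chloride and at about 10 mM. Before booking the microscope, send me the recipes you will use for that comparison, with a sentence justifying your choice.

Our saline contains 129.5 mM chloride, of which 119 comes from NaCl, 2.5 from KCl and 8 from the divalent salts. Replacing only the NaCl leaves 10.5 mM, so the real decision is which substitute we want trapped inside the vesicles.

Sucrose would remove the sodium we need for action potentials, and glutamate would preload the transporter's substrate. Acetate crosses membranes in its protonated form and would disturb the pH we are measuring. Gluconate is the familiar choice, and with a pKa near 3.8 it would add only modest luminal buffering. However, at 119 mM it binds a substantial share of our calcium, which could alter release and endocytosis. We could compensate, but methanesulfonate binds little calcium, is poorly permeant and stays ionized at any vesicular pH.

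Low chloride could also make GABA responses depolarizing, but CNQX and APV should prevent recurrent excitation. Altered endocytosis could masquerade as altered acidification, but surface quenching lets us follow vesicles already internalized. That leaves the conversion of fluorescence to pH, since an ordinary NH4Cl solution would restore chloride, and GFP variants can be sensitive to halides.

We will therefore use the standard saline as our control. The low-chloride version will contain 119 mM sodium methanesulfonate, 2.5 mM KCl, 2 mM CaCl2, 2 mM MgCl2, 25 mM HEPES, 30 mM glucose, 10 µM CNQX and 50 µM APV, brought to pH 7.3 with NaOH at matching osmolality. Each saline gets its own quench solution, with MES replacing HEPES at pH 5.5, and its own ammonium solution, with 50 mM of the main sodium salt replaced by the corresponding ammonium salt. As a precaution, we will calibrate pHluorin at both chloride levels.

I am fairly confident in this choice, because methanesulfonate lowers the chloride that vesicles capture while leaving sodium, ionic strength, free calcium and luminal buffering essentially unchanged.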